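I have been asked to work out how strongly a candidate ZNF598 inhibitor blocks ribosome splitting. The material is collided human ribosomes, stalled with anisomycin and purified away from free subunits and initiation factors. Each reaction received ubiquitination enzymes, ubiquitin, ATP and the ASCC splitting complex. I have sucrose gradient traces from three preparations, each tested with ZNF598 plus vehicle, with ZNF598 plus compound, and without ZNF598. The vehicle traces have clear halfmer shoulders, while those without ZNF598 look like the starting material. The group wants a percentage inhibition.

My first thought is to measure the shoulders, since splitting can leave a 40S subunit on an mRNA beside complete ribosomes. Before I do, I should ask whether anything else could make them.

In living cells, something does. Anisomycin produces halfmers even when ZNF598 is knocked out, possibly because initiation complexes queue in 5′ untranslated regions, although that is unproven. A halfmer score then understates inhibition. With cells, I would score the loss of polysomes and the gain in both 60S and 80S, scaled between vehicle and knockout.

These ribosomes, though, were purified away from free subunits and initiation factors, so no new initiation complexes can load. More decisively, leaving out ZNF598 produces no new shoulders. That holds whichever explanation of the cellular halfmers is correct. The shoulders here depend on ZNF598, and I can measure them as usual.

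1. I will subtract a blank gradient and align the traces.
2. I will fix one rule for separating shoulders from their neighbouring peaks and apply it throughout.
3. I will divide halfmer area by total ribosomal absorbance and call this fraction H.
4. For each preparation, I will calculate inhibition as 100 × (H with vehicle − H with compound)/(H with vehicle − H without ZNF598). The last term should be small, but I will use its measured value.
5. I will confirm that the denominator comfortably exceeds replicate noise, then report the mean and spread across preparations.

The result will describe inhibition of splitting in this mixture at this incubation time. It will not identify which component the compound binds, since blocking ASCC or the ubiquitination enzymes could look the same. I will say so when I hand over the numbers.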